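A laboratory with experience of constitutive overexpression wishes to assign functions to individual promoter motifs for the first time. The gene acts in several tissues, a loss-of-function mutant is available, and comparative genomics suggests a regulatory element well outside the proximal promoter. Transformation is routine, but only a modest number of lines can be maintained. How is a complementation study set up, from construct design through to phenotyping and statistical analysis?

Build a genomic rescue construct containing the native promoter, distal element, introns and UTRs. Keep generous flanks around the element, since a barely sufficient construct can exaggerate a motif's role. The length needed varies by locus, so compare a short fragment with one of several kilobases and use whichever complements best across tissues. Then make three or four motif substitutions that preserve spacing without creating new binding sites, plus a distal element deletion.

Use one landing site if available, with two or three lines per construct. Otherwise, use five to eight independent single-copy lines, testing constructs in batches. Editing the endogenous motifs is better if the element is too distant to clone, and is needed before calling a motif essential.

Score phenotype and transcript levels in each tissue, blind and randomised, alongside wild type, empty vector and intact rescue. Do not select lines for similar expression, since expression is an outcome.

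Fit a mixed model with construct, tissue and their interaction fixed, and line and individual random. Compare variants with intact rescue using Dunnett's correction, treating lines as the replicates.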